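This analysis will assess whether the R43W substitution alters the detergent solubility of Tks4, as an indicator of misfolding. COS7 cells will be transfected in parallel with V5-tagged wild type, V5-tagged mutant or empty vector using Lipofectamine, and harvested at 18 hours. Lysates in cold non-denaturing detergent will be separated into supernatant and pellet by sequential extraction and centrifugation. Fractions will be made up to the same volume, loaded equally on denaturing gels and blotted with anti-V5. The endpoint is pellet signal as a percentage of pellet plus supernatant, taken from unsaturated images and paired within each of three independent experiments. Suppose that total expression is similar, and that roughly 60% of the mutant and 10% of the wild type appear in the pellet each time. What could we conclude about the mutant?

Cold non-denaturing detergent releases soluble proteins into the supernatant, while aggregates and material bound to resistant structures sediment. Because the fractions are brought to equal volumes and loaded equally, the pellet percentage estimates the insoluble share of each protein, independently of small differences in transfection.

Unlysed cells or trapped lysate could add soluble protein to the pellet, but the wild type undergoes the same extraction in parallel and leaves only 10% there. That puts an approximate ceiling on general carryover. To explain 60%, extraction would have to fail selectively in the mutant sample in all three experiments, which is implausible. Similar total expression also argues against the mutant simply being more heavily overproduced.

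We would therefore conclude that R43W markedly reduces the detergent solubility of Tks4 in COS7 cells, raising the insoluble share about sixfold, or by 50 percentage points. This supports misfolding and aggregation of the mutant, with solubility serving as an indirect measure of folding. We will report the three paired values and their mean difference.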